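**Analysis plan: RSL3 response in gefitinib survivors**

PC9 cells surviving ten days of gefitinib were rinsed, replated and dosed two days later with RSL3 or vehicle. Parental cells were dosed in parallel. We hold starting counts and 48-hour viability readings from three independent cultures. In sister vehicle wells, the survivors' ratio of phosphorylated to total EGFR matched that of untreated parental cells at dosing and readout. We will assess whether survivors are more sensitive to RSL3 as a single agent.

We will normalise each population to its own vehicle wells, fit dose-response curves and compare log IC50 values across the independent cultures. That approach can mislead when the first drug keeps its target suppressed after rinsing, because the supposed single agent is then part of a combination. Here, EGFR phosphorylation was at the parental level at both ends of the assay, so the vehicle wells provide an uninhibited baseline. The standard analysis will therefore proceed, and any difference will be reported as RSL3 sensitivity without concurrent EGFR inhibition.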